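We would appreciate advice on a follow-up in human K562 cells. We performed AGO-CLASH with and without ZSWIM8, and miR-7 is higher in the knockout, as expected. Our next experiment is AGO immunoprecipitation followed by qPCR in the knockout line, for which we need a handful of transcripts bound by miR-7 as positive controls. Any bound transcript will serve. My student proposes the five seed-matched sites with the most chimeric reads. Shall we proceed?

Yes, use your student's five. Read totals would be a poor guide if you were asking which mammalian target destroys miR-7. That search needs suitable pairing, conservation of both paired segments, and ranking by the energy of 3′ pairing alone. Your controls only have to be bound and detectable, and high counts favor both properties.

Collapse duplicates, confirm that the sites recur across replicates, and measure their enrichment over an IgG pulldown. Evidence on these rankings varies from lab to lab, so verify that a miR-7 inhibitor reduces the enrichment.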